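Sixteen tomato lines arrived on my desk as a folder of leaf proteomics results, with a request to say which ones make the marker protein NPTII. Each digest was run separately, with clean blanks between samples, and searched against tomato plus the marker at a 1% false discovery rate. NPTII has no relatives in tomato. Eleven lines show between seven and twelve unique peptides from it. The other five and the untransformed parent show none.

Is there any reason to distrust the ordinary two-peptide rule here? I would worry if the target belonged to a large family of similar proteins. In that setting, samples without the gene can yield several "unique" peptides, and I would need to compare coverage of the distinguishable sequence along with peptide abundance. I would also worry about a tandem mass tag batch mixing positives and negatives, where I would need intensities against known negatives and independent confirmation.

But NPTII has no relatives here whose peptides could be mistaken for its own, and these samples were never pooled. The blanks give no sign of carryover, and the untransformed parent shows no background. The usual rule will do.

I'll require two unique peptides and report the eleven lines as positive. After the routine check that all runs identified similar numbers of leaf proteins, I'll list the other five as not detected. That describes the protein only, since a line could carry a silent transgene. The table can go out today with the peptide counts beside each call.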